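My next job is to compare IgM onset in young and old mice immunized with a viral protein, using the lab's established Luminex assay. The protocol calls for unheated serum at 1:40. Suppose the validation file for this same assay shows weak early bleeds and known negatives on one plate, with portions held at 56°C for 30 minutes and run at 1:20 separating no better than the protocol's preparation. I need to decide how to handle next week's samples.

Onset depends on weak IgM, which complement can hide in unheated mouse serum on beads, even while strong controls pass. Extra dilution wouldn't recover it, so I'd normally plan on heated serum at 1:20, read against heated negatives.

However, results differ between labs, and each should check its own assay. The validation file holds exactly that check, with weak sera and matching negatives, and it shows no gain from heating. That is the evidence I need for this assay. I'll keep the unheated 1:40 preparation and treat my negatives the same way.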